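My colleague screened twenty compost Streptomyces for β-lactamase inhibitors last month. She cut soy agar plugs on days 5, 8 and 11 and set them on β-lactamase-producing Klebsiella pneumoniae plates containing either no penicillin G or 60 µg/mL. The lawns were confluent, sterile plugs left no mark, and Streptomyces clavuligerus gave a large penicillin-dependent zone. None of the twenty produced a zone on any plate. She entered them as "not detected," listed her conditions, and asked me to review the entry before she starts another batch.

Most people would accept the blanks and move on, and here that is right. Blanks deserve a retest when they come only from 6 µg/mL penicillin, where partly inhibited enzyme can probably still shield the lawn, however impressive the positive control looks. Her plates already held 60 µg/mL, supported even growth and had penicillin-free partners. The low-dose blind spot therefore does not apply, and adding a plate at 6 would uncover nothing further. Her entry claims no more than the conditions support. I would approve it and let her begin the next batch.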